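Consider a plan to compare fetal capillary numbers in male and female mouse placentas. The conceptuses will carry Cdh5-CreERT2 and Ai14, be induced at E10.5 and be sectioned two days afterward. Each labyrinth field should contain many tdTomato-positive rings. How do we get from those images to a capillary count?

A ring appears wherever labeled cells surround a space. Labeled endothelium surrounds fetal capillaries, but this driver also labels sinusoidal giant cells and syncytiotrophoblast layer I, which surround maternal blood. Therefore:

red rings = labeled fetal capillaries + red-bordered maternal spaces.

One count cannot determine two unknowns, so identity requires another marker. Co-stain tdTomato with Endomucin (goat, 1:200) and MCT1 (1:200), including pulsed Cre-negative placentas to reveal background or leak. MCT1-positive, Endomucin-negative linings belong to the maternal term. Count the Endomucin-lined profiles as capillaries, then score tdTomato within them.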